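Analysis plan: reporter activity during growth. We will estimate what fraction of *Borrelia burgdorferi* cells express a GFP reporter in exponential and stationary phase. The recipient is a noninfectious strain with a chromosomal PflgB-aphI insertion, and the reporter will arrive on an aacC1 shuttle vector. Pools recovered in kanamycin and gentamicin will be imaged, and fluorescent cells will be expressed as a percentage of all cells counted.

Untransformed survivors would be miscounted as cells with inactive reporters. PflgB-aphI can raise the gentamicin minimum inhibitory concentration (MIC) about fourfold, to roughly 80 µg/mL, so the customary 40 µg/mL may leave them growing. We will therefore select with at least 80 µg/mL gentamicin plus 200 µg/mL kanamycin. Because support for this threshold is limited to one background, we will first test twofold gentamicin dilutions on the marked recipient itself. The final dose must meet or exceed its MIC while allowing an aacC1 control to grow freely.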